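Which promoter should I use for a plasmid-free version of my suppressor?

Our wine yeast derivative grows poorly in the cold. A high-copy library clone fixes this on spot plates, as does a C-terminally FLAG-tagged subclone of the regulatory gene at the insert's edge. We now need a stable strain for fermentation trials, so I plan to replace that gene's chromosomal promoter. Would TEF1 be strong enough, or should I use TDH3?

Choosing either now could give you a strain that makes plenty of protein and still grows poorly. A promoter swap raises the level of the native protein, and you have not shown that this form works. Your library insert may stop within the gene, fusing its product to residues encoded by the backbone. FLAG could mimic that change simply by extending the same end.

Before editing the chromosome, read through both cloning junctions. If the gene's own stop codon is absent, translate onward to the first one in the vector to learn which protein you actually selected.

Next, place the intact, tag-free gene with its own promoter and 3′ UTR in the library backbone. Spot it in the cold on plates shared with your two existing constructs and the empty backbone.

If it performs about as well, go ahead and compare promoters. If it doesn't, recreate the library's exact coding sequence between those same regulatory regions. Should that restore growth, it is the allele to integrate, and you can then check what expression level it needs.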